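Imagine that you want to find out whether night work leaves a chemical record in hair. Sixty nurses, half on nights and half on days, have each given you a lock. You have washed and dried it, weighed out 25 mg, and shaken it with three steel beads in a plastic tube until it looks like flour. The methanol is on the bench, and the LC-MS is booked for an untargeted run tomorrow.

Most of you would now reach for that methanol. Why risk spilling precious powder? But think about what those beads have been hitting. The inside of the tube is covered in scratches, even if you paid for the reinforced kind, and methanol will extract plastic contaminants from them. Some will elute alongside your metabolites and weaken their ionization.

Won't a blank handle that? A blank tells you which peaks to throw away. It cannot give you a peak that never appeared.

So tare a clean tube, tap the dry powder into it, keep the beads out, and weigh. Resist scraping or washing out the last bit. Now add your solvent. If 19 of your 25 milligrams made it across, divide your intensities by 19. You have accepted a loss you can measure to avoid one you can't repair.

The evidence here is slim, so test your own tubes. Mill some empty, extract half directly and half after a mock transfer, and compare peak numbers and overall signal. Look for repeating polymer peaks in the nurses' samples as well, because plastic flecks can travel.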